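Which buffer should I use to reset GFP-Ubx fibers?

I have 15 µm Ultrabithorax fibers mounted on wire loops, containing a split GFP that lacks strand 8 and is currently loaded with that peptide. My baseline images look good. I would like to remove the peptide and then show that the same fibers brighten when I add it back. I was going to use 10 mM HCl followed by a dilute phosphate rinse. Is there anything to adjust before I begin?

The usual choice is acid with little salt, so that charge repulsion drives the peptide out, but it can leave you with dark fibers that never respond. As the pH comes back up, the negative side chains surrounding the unoccupied pocket apparently attach to positively charged Ubx and cover the binding site.

You can weaken that attraction by having 1.0–1.25 M NaCl in both the acid and the refolding washes. For a simple version, strip in 100 mM glycine-HCl, pH 2.0, with 1.25 M NaCl. Wash three times in 100 mM sodium phosphate, pH 8.0, also with 1.25 M NaCl. Then add 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, overnight at 25°C.

Although 0.5 M suits that last incubation, it is too low for the earlier steps. Going up to 1.5 M buries the response in background, possibly by trapping old peptide. Detergent will not substitute for salt.

The evidence for this window is limited, so keep some loops without peptide and check that they stay dim.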